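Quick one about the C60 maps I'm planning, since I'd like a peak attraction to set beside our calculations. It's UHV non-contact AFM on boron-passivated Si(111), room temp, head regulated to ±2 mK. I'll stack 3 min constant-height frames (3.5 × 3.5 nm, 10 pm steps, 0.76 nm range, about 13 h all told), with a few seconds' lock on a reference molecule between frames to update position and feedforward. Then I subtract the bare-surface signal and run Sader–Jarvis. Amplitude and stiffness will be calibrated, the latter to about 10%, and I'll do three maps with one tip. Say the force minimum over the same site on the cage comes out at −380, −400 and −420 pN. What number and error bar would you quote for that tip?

I'd quote −400 ± 40 pN for that tip, and say that the uncertainty is dominated by the stiffness calibration.

Your three values have a mean of −400 pN and a standard deviation of 20 pN, giving a standard error of about 12 pN. The recovered force scales directly with stiffness, so the 10% calibration uncertainty contributes 40 pN. That error is common to all three maps and doesn't shrink with averaging. Treating it as one standard uncertainty and adding the two in quadrature gives about 42 pN, which rounds to 40. An amplitude calibration good to a few percent would raise that only slightly.

The natural worry with so many hours at room temperature is drift, because a slowly changing height would stretch or compress the force curve before inversion. But what counts here is the drift left uncorrected between locks, which are only three minutes apart. With the head held to ±2 mK and the feedforward continually updated, I'd expect that to be roughly a few picometres, less than one height step, and it doesn't accumulate through the stack. The force is also flat with height at its minimum, so the peak value is forgiving of small offsets. Any variation this causes between maps is already included in your 20 pN scatter, so I wouldn't add a separate term.

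For the comparison with your calculations, use the force with the bare-surface contribution removed, since that is what you have measured. You could write: “The peak attractive force over this site, after background subtraction, was 400 ± 12 (standard error, three maps with one tip) ± 40 (calibration) pN.” A calculated minimum between roughly −360 and −440 pN would be in good agreement.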